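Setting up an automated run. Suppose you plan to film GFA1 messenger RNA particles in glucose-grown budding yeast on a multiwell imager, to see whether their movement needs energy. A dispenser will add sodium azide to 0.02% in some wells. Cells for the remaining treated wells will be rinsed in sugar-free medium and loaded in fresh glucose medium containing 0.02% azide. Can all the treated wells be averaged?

Do not average them. In glucose-grown budding yeast, 0.02% azide added directly slows GFA1 particles about twice as much as it does after a sugar-free wash, so your average would depend on the plate layout. Prepare every treated well one way, and include azide-free wells handled identically. Calculate slowing as 1 − K(treated)/K(control), where K is the effective diffusion coefficient. Azide also acidifies cells, so slowing alone does not prove that ATP drives the motion. Program a single delivery routine and give its exact steps with the results.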